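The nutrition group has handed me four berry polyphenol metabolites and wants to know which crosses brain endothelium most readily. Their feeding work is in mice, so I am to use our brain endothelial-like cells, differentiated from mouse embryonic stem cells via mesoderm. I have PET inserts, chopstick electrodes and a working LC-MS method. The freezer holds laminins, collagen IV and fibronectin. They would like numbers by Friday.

Friday is too soon. That would work with human iPSC models that peak two days after seeding, but these cells take about a week. On day 3 they have under half their eventual resistance, and all four metabolites could slip between them and look alike.

Laminin-511 tempts me because brain endothelium makes it, but I should expect only about half the resistance I would get on collagen IV/fibronectin. So my plan is as follows.

1. I will coat 12-well PET inserts with 1 µm pores using 80 µg/mL collagen IV and 20 µg/mL fibronectin, keeping some cell-free.
2. On day 0, I will seed 1 × 10⁶ strained cells/cm² in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid.
3. Underneath, I will use equal parts endothelial and astrocyte-conditioned media with bFGF, retinoic acid and 1.4 µM hydrocortisone, adding 10 µM Y-27632 at seeding.
4. I will feed every day, including the weekend, and keep the retinoic acid in, because the layer stays leaky without it.
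5. I will log TEER as (resistance − blank) × area, without giving up over low readings on days 2–3.
6. I will reserve day 7 or 8 for transport and the LC-MS afterwards, shifting within days 5–10 to match the plateau. Inserts must reach 300 Ω·cm².
7. I will divide receiver accumulation rate by area and donor concentration to get Papp, then remove the filter's contribution with 1/Pe = 1/Papp − 1/Pblank.

That cutoff was meant for antibodies, so I need to check it with a similarly sized, non-transported control. Fluorescein Pe should be near 2 × 10⁻⁵ cm/min. The guidance rests on one line, so if ours differs I will run a time course first, also trying laminin-211. These cells are partly epithelial in character, and the group must confirm the ranking in mice.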